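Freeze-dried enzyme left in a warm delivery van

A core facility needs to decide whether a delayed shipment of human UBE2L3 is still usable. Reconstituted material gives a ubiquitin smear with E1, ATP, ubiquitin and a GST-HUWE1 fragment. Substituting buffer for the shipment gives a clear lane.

Passing the lot now could certify inactive protein. This ligase fragment can smear with an E2 variant that cannot carry ubiquitin, even when buffer gives nothing. Evidence is slim, so check directly.

Incubate the shipment with E1, ubiquitin and magnesium-ATP without ligase. Require a band about 8.5 kDa above the E2 on a nonreducing gel, lost on reduction. Then repeat the ligase reaction beside an equal amount of folded, unchargeable cysteine-to-alanine E2. Accept transfer only if the shipment charges and the mutant fails to smear. If both smear, this assay cannot decide.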